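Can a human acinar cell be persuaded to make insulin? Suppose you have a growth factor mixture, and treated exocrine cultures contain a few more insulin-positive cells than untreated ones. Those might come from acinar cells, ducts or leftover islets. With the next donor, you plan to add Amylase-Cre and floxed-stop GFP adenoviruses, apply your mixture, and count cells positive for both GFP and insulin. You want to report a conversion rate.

Your denominator is the number of green cells, and if it is small, you will miss rare conversions. Most of you would infect at 37°C. Unfortunately, that is where acinar cells abandon their identity, taking your Cre promoter with them.

So use the refrigerator. Cold keeps them acinar, yet adenovirus can still transduce them. Put fresh, washed clusters in cold serum-free medium, add each virus at a multiplicity of 100, and leave them at 4°C overnight. You need the whole night. Then wash, add medium with 5% serum, and warm to 37°C for expression. Five days later, you might have a quarter or more labelled. That expectation rests on little evidence, so run a warm infection alongside it.

After treatment, divide double-positive cells by all green cells. To trust that number, verify early that the label is acinar, and test the reporter without Cre. Also give treated and untreated cultures identical time in the cold. Several chilled days can damage islets and raise transcripts of the endocrine progenitor marker NGN3 severalfold, and you could wrongly credit your mixture.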